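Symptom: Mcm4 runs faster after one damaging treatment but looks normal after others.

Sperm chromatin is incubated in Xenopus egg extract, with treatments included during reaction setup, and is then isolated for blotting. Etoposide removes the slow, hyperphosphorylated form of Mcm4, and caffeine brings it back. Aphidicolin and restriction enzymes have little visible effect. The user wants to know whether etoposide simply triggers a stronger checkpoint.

The likely cause is an extra action of etoposide on decondensing sperm. It traps topoisomerase II there, leaving undersized nuclei with less bound Cdc7, regardless of checkpoint activity. All three treatments recruit protein phosphatase 1 through the checkpoint, but surplus Cdc7 normally replaces the phosphate removed. The shift probably disappears only when both effects coincide. Caffeine rescue shows that the checkpoint is necessary without establishing that it is sufficient.

To correct this, let the sperm incubate for about 30 minutes at 23 °C, and see that nuclei have formed before adding etoposide. Confirm checkpoint activation with a separate marker. Expect normal nuclear size, less trapped topoisomerase, more Cdc7 and a largely intact shift.

Reports from other groups are mixed, so test the diagnosis locally. Dose at 0, 15 and 30 minutes, with and without 5 mM caffeine, and harvest at equal times after sperm addition. Measure the nuclei and blot for topoisomerase II, Cdc7 and Mcm4. If caffeine restores the shift while Cdc7 stays low, record checkpoint-independent Cdc7 loss and checkpoint-dependent dephosphorylation as separate effects.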